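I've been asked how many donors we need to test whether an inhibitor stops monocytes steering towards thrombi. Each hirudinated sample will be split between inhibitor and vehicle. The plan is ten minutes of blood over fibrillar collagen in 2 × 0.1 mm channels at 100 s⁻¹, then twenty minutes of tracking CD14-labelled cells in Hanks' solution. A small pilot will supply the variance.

Baseline differences between donors are the obvious worry, but splitting each sample makes every donor their own control.

I'm less comfortable that we start measuring just as we stop feeding the thing the cells should respond to. When a cue comes from an active process and is constantly carried away, it lasts little longer than the process. Whatever has been built stays in view, giving no hint that the cue has gone.

Our thrombi will stop growing when the Hanks' arrives. Neutrophils in that position slow and cease to favour the upstream direction, probably because attractant release depends on newly arriving platelets. I don't know that monocytes follow the same cue, or steer here at all. If they do, though, both arms could end up wandering. The pilot would give me the variance of aimless movement, and no number of donors would save us from calling a working inhibitor inactive.

So the donor count must wait for a pilot recorded during continuous blood perfusion, the condition in which neutrophils do crawl upstream. I'll add the labels straight to the blood, use it within three hours, and keep it at 20 µL/min for all thirty minutes. That means 0.6 mL per channel, plus dead volume. A third channel, with vehicle and a washout, will test whether monocytes share the dependence. If vehicle cells in flowing blood head upstream and lie closer to thrombi than matched random tracks, I'll calculate the sample size from the paired differences in flowing blood.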